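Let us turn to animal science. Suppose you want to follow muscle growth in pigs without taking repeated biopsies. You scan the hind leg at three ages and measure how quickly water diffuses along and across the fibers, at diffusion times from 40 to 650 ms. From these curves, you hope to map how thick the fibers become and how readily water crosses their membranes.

The random permeable barrier model needs a free diffusivity, D0. Borrow the axial value and you probably overshoot, making fibers look thinner and leakier. Instead, fit region-averaged radial curves with every parameter free. Divide the resulting D0 by mean axial diffusivity beyond 50 ms, then scale each pig's axial mean by the cohort ratio to fix its D0. Healthy humans suggest 0.9, but pigs need their own calibration. Keep the membrane time scale τ near the regional estimates. Remember that even random parameters yield believable numbers, and that permeability now largely restates your constraints.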